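Collecting a specimen does not switch off its chemistry. On a nasal swab, enzymes can continue cutting viral RNA during transport, leaving less to detect. A protease already in the tube preserves the RNA, probably by digesting them. In general, a faithful measurement depends on disarming the destructive component in time.

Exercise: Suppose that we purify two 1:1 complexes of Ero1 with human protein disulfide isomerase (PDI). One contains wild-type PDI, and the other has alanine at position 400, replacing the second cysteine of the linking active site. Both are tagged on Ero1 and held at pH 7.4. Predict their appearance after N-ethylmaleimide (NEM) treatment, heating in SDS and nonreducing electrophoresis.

Solution: Look for a component still able to react after the supposed stop, since it will deplete the intact form. The intermolecular disulfide stands in for the RNA, Cys400 for the degrading enzymes, and NEM for the protease. The difference is access: Cys400 is apparently shielded from NEM, then attacks as the fold opens, so supplying blocker early cannot be relied on.

The wild type should thus run mostly as monomers, falsely implying little covalent linkage. The mutant should run mostly as linked complex.

Treat the wild-type figure as a lower bound, however stable it is across NEM doses and times. Verify that both linked species migrate together, and quote both percentages with the co-purification ratio. Do not substitute the mutant's percentage for the wild type's, because removing Cys400 can also prolong a short-lived bond.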